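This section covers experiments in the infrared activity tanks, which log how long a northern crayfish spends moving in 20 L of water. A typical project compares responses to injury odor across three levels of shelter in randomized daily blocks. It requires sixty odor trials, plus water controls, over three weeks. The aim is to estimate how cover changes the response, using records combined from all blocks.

Prepare one pool of wound rinse, freeze it in daily portions, and dilute each after thawing. It remains active for around a month, whereas killing a donor for every block costs more animals and changes the stimulus between blocks.

1. Select at least three donors, with both sexes represented, so that no individual defines the cue. Chill for ten minutes and kill by midline splitting. Avoid chemical anesthetics, which could enter the rinse.
2. Cut through both claw palms and three abdominal joints. Flush all ten exposed faces with 10 mL of water each, standardizing the yield at 100 mL per donor.
3. Filter and pool so that every block receives the same mixture. Freeze daily portions and spares at −20°C immediately, because unfrozen cue reportedly deteriorates within hours.
4. Thaw one portion daily and add nine volumes of water. Even hundredfold dilution, or one donor per 10 L of working solution, should work, so this leaves a margin. Expect thousandfold dilution to fail.
5. Use the solution within about 3.5 hours and discard the excess. Refreezing is untested, as is storage beyond about a month.
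6. Add food odor before both five-minute logging periods. Require 30 seconds of baseline movement so that there is activity to suppress.
7. Between periods, inject 40 mL within about 5 cm of the crayfish so that the cue reaches it. Exposure is working concentration × dose volume ÷ tank volume, or 1 × 0.040 ÷ 20 = 0.002 donors per liter. Three donors cover 75 such doses.
8. Express time moving as (after − before)/before to account for baseline differences. Active cue scores more negatively than water.
9. Validate each thawed batch against water, and include controls in every block to reveal fading. Freezing has a mixed record across laboratories, and strong doses may hide partial losses.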